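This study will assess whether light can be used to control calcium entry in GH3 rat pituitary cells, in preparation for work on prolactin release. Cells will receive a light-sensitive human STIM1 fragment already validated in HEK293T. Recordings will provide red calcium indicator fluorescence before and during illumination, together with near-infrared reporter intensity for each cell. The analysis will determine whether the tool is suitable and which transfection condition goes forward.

We will first plot each cell's response against its reporter intensity, retaining barely positive and unresponsive cells. Response is defined as (F − F0)/F0, where F0 precedes illumination and F is taken at a common time, provisionally 100 seconds. We will examine the curve and calculate a two-sided Spearman correlation within each transfection.

A pooled mean or a high brightness threshold could wrongly reject the tool. STIM1 fragments acting through endogenous Orai can lose effectiveness as their expression increases, and near-uniform performance in HEK293T does not rule this out. Support is limited to one β-cell line, so we will not presume the direction in pituitary cells.

A parallel group will express the fragment and its matching channel, human Orai1, from one transcript. This pairing is expected to make responses largely insensitive to expression level. In both groups, we will assess leak by relating brightness to resting fluorescence and to nuclear NFAT in cells fixed in darkness.

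If the fragment alone responds well throughout, it will go forward. If its responses decline, we will select co-expression, provided that it restores the brightest cells. A positive slope will not be required.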